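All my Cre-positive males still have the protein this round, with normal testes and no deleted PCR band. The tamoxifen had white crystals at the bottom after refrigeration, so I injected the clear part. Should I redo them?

Yes, redo them. The crystals were almost certainly tamoxifen, so the mice were probably underdosed.

1. Make fresh tamoxifen at 20 mg/ml in corn oil, shaking overnight at 37°C in the dark. If crystals return, warm and redissolve them completely before injecting.
2. Give adults 75 to 100 mg/kg intraperitoneally daily for five days, as your protocol allows. Remaining males can be redosed, but use new ones if age or timing matters.
3. About two days after the last dose, check one male by testis PCR, alongside known deleted DNA, before collecting the rest. Protein loss can take longer, so stain sections then and every two days after. If spermatocytes need the gene, deficient cells may die within a week, leaving mostly those that escaped deletion.

If the control amplifies but he shows no deletion, reconfirm the Cre and floxed genotypes, then test the driver with a reporter. Tail DNA won't show a germ cell specific deletion.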